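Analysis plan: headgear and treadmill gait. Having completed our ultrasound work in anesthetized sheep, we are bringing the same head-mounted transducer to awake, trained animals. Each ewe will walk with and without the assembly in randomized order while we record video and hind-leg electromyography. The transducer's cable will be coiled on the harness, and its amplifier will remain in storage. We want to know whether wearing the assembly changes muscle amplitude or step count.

Awake sheep can be disturbed by ultrasound intensities that were uneventful under anesthesia, so active sessions call for brief individual tests and often a reduction to about a third. Here the transducer is unpowered and emits nothing, which leaves no intensity to adjust.

We will proceed with an ordinary paired analysis. For each ewe, we will subtract mean rectified amplitude and steps per minute without the assembly from the values with it, then report the mean differences with confidence intervals. Any extra head shaking will count as an effect of the headgear.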